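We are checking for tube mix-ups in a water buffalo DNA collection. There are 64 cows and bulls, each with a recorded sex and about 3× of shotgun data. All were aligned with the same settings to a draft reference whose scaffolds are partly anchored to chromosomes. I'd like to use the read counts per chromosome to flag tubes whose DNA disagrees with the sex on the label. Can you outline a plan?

Find where the two sexes actually fall before flagging anything. A draft reference can depress relative X coverage in both, whatever the depth. Ewes on the sheep assembly Oar_v4.0, for instance, land near 0.74, below the human female threshold of 0.80. Borrowing that threshold could cast doubt on correctly labelled cows.

1. Compute reads per base for every chromosome, and divide X by each autosome. Average these ratios to get Rx. Its SE is their standard deviation over the square root of the autosome count.
2. Plot all 64 values, verify two modes, and locate them with k-means (k = 2). The higher is XX and should be about twice the lower.
3. Choose two thresholds inside the gap, separated by a no-call zone. The usual 0.80 and 0.60 suffice if the modes are near 1.0 and 0.5.
4. Assign XX when the whole interval Rx ± 1.96 × SE lies above the higher threshold, and XY when it lies below the lower.
5. Flag calls that contradict labels, and examine samples outside both clusters for mixtures or chromosomal abnormalities.

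Sheep values cannot predict the shift in buffalo, so confirm your thresholds with a few animals of certain identity.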